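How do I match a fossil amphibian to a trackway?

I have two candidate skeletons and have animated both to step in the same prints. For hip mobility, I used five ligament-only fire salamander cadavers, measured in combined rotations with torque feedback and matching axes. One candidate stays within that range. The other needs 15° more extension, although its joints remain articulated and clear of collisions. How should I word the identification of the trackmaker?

Keep both candidates, and compare their complete strides with hip poses that living salamanders actually use, ideally from biplanar X-ray recordings. A handful of dissected joints does not cap living motion. Routine walking can go some 20° further, and cadavers can differ among themselves by twice that. These rough sizes rest on little evidence, so check how far each of your specimens exceeds the other four. If 15° is comparable, write that the second gait exceeds your sampled range but is not excluded. Fitting inside that range does not identify the first animal as the trackmaker either.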